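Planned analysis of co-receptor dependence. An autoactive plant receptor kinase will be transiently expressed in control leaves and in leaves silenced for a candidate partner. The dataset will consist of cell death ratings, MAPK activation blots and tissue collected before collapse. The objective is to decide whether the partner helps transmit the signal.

Receptor abundance will be quantified first, because removing a partner can lower it even when a kinase-dead mutation raises it. Any drop would leave weaker responses explainable by receptor shortage.

The deciding comparison will use unsilenced leaves co-expressing a neutral control, the wild-type partner or a dominant-negative version, at comparable receptor levels. Immunoprecipitated receptor will be stained for phosphate and then total protein. Relative phosphorylation equals the first signal divided by the second, with the control set to 100%. Dependence is supported if the variant reduces both this value and cell death relative to wild type.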